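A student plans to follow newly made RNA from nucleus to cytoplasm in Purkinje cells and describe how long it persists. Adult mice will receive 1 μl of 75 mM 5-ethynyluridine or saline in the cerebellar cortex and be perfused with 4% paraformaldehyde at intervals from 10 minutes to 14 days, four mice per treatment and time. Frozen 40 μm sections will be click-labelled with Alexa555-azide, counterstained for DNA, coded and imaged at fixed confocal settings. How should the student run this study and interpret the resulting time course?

Ethynyluridine (EU) pulse labelling is mainly a method for dividing cultured cells followed for hours. It relies on the label being removable and on the cells staying healthy until they are examined. Purkinje cells followed for two weeks guarantee neither condition.

An injection has no washout. Free EU disperses, but its phosphorylated forms remain inside cells, and label from degraded RNA can be reused. This barely affects the order of early events, but it can make persistence appear much longer than the lifetime of individual transcripts.

The larger problem is toxicity. The dose is 75 nmol, which would still give roughly 7.5 mM if spread through 10 μl of tissue, against about 1 mM in culture. Purkinje cells transcribe heavily, cannot dilute modified RNA by division, and are vulnerable to disturbed RNA processing. An exposure tolerated for hours is therefore likely to injure them over days, although the onset needs testing. Fading could then reflect degeneration, while persistent signal could reflect stalled processing. Saline controls would not reveal this through fluorescence alone, and imaging only intact cells would select survivors.

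The student should first run a toxicity pilot through day 14, comparing the planned dose with lower doses, saline and equimolar uridine. It should include calbindin staining, Purkinje counts per length of layer, nucleolar morphology and glial activation markers at matched distances from the injection. Nuclear and cytoplasmic signals should then be measured separately. Nuclear and especially nucleolar label is expected within the first hour, followed by cytoplasmic label, largely ribosomal RNA, over hours to a day. That early sequence is interpretable. At 75 mM, the later points, particularly at one to two weeks, are likely to be distorted by EU-induced injury and cell loss. Persistence should be reported only for doses and intervals that leave cells healthy, and described as label retention rather than RNA half-life.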